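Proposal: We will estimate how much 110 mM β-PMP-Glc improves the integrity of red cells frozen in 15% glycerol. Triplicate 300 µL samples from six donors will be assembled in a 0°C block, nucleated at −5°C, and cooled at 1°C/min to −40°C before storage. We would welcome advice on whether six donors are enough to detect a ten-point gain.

Review: The donor count assumes a gain, but the schedule keeps cells chilled from their first contact with the additive. Some protection depends on the temperature and duration of that contact, and when these are wrong the result can be injury. Slow entry into cold cells is one possible explanation, although none is established. Here the chilled block would affect every donor's treated samples, while the glycerol controls would be indifferent to it. More donors would only make you more confident in rejecting a useful compound.

Expect 110 mM β-PMP-Glc to finish 10–20 percentage points below control after cold or skipped preincubation, and about as far above it after 5–10 minutes at room temperature. Please replace the block with ten minutes at room temperature, staggering additions so that every tube gets the same interval. Keep batches small, because a thirty-minute wait erodes the gain.

First run a pilot at 0, 5, 10 and 30 minutes, warm and cold, with matched controls. Then calculate the donor number from the variation in paired differences under the best condition. Don't halve the concentration to afford more donors, since 55 mM can also fall below control.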